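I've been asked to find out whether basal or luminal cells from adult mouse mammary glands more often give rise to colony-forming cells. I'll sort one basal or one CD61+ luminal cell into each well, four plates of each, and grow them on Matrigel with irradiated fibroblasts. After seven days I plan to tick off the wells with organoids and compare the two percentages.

One population is adult luminal, and ticking off organoids misses about half its wells containing colony-forming cells. Few basal wells are missed, so luminal cells would wrongly rank lower. I'll score pilot wells from both, then replate each separately, blanks included, and count colonies.

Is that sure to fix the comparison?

For these cells, replating does recover positives that inspection misses, though only my pilot will show how many here. If they change the comparison, I'll replate throughout and report colony-yielding wells over assayed wells, with output per positive clone given separately.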